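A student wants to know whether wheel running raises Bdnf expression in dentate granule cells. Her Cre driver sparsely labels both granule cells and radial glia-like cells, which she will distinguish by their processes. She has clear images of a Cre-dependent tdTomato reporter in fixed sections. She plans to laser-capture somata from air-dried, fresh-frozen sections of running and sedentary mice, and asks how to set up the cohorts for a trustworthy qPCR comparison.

**1. What must she settle before breeding the cohorts?**

She needs a label that survives processing, or she cannot choose the right cells. Soluble reporters vanish from thawed, air-dried sections, apparently escaping through damaged membranes, and fixed images give no warning. She should use Cre-dependent ChR2-YFP or eNpHR3.0-YFP. These direct fusions to multipass membrane proteins keep somata and dendrites visible through dehydration.

**2. How should she collect comparable samples?**

Both groups need the same construct, since a channel or pump might affect transcripts. She should label roughly one cell in ten, cut at 10–12 µm and air-dry for five minutes. After 30 seconds each in 75%, 95% and 100% ethanol and one minute in xylene, she should promptly capture 100–300 somata per mouse, then extract and amplify the RNA. Support for the method is qualitative, so an unfixed pilot with cell-type markers comes first.

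**3. What if her driver labeled only granule cells?**

Somata would suffice, so she should first test her tdTomato mice, embedding tissue fresh and keeping sections frozen until rapid dehydration.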